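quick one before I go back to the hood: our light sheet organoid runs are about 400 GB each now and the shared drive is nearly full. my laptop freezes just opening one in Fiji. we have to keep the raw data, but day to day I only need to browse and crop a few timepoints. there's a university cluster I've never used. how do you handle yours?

I'd keep the raw data on university research storage and load only the pieces you need.

1. For today, open files through Fiji's Bio-Formats Importer with "Use virtual stack" ticked, then duplicate just the region and timepoints you want. The freezing is almost certainly Fiji running out of RAM.
2. Ask the cluster team for backed-up archive space and a remote desktop for Fiji, quoting your expected terabytes per year. Avoid keeping anything on scratch, which usually gets purged.
3. Transfer with Globus or rsync, and verify checksums and the backup before clearing the shared drive.
4. Convert runs there to multiresolution HDF5 for smooth browsing in BigDataViewer, or OME-Zarr if you prefer napari.

Save a maximum projection movie of each run too, so you can pick timepoints on your laptop.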